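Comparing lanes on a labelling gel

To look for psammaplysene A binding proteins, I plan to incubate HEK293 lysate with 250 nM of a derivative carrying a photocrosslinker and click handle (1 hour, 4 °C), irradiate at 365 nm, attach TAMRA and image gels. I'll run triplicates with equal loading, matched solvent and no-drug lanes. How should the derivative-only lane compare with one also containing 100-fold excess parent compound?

Your competition lane will contain 25 µM parent against 250 nM probe. The parent should protect saturable sites that both compounds occupy, while having little effect on labelling from chance encounters or weak hydrophobic contacts. Psammaplysene A is lipophilic and carries basic amines, so expect appreciable background of that kind on abundant proteins.

One concern is that the crosslinker and handle could spoil binding to the relevant target. They would need to weaken it enough to push labelling below background, which is possible if they replace an essential group. However, small tags at a tolerant position often preserve binding, and nothing you describe suggests otherwise. Competition by unmodified parent also provides evidence that a labelled protein recognises the original compound. Checking the derivative in your activity assay matters for linking a hit to the phenotype, but this concern does not change the expected direction of the comparison.

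The other question is whether 25 µM is enough, since protection depends on free parent concentration relative to its dissociation constant. As a rough guide, a 1 µM site would lose over 95% of its labelling, a 25 µM site about half, and a 100 µM site only a fifth. Very weak binders could therefore be missed, but those most efficiently occupied by 250 nM probe should compete well.

I would expect the derivative-only lane to show multiple fluorescent bands, with one or a few becoming clearly fainter when parent is included and much of the background staying similar. Those reproducibly competed bands are your candidate binding proteins. Unchanged bands are most likely nonspecific, and bands also present in the no-drug lane reflect click-reagent background or intrinsic fluorescence. Add the parent before or together with the probe, and compare individual bands against a total-protein stain.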